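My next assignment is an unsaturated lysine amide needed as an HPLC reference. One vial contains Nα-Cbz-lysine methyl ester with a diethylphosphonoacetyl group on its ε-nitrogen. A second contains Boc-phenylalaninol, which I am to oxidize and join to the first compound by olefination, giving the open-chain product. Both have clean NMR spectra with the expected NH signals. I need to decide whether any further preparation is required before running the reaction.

These partners remind me of twelve-membered lactam closures, where a chain with two secondary amides cyclizes poorly. There, a dimethoxybenzyl group on the lysine ε-nitrogen helps, while one beside the aldehyde can block the reaction. But my partners are separate molecules and my product is acyclic. Nothing has to fold, so that group would only add steps. I will oxidize the alcohol, use the aldehyde promptly in an ordinary mild olefination, and confirm the product by its mass and a vinyl coupling near 15 Hz.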